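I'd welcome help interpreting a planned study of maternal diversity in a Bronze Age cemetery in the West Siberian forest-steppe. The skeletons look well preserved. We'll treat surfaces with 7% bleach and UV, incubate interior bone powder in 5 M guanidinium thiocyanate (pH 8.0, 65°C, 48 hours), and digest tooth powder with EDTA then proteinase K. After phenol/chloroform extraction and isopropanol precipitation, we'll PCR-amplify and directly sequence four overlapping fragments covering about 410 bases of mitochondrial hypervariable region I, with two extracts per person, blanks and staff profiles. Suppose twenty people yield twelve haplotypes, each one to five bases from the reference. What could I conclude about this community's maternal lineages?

Your four amplicons will need templates of roughly 130 to 170 bases, longer than most ancient fragments but plausible in well-preserved remains from a cool region. I wondered whether two days at 65°C would destroy them. At pH 8, depurination runs at very roughly a few billionths per site per second. Over 170,000 seconds, with about 75 purines per strand, that costs several percent of templates, far short of exhausting them.

Cytosine deamination could create false haplotypes, since yours differ by only a few bases. However, a damaged base dominates a direct sequence mainly when PCR starts from very few molecules, and it would rarely recur at the same position in a second extract. Modern contamination could also outcompete scarce templates, but a handler or reagent would tend to give the same sequence repeatedly. Producing twelve types that reproduce within individuals, despite bleach and without appearing in blanks or staff, would take many separate contaminations. Being one to five bases from the reference is normal for this region and is no warning sign.

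Provided your extracts agree and the controls are clear, you can conclude that the cemetery holds at least twelve maternal lineages, so this was a maternally diverse group and not a single matriline. Haplotype diversity would be about 0.81 to 0.96, depending on how the repeats fall. Shared haplotypes are compatible with maternal kinship without proving it. Haplogroup assignments will be provisional until you type coding sites, and claims about migration or marriage patterns would need comparative data.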